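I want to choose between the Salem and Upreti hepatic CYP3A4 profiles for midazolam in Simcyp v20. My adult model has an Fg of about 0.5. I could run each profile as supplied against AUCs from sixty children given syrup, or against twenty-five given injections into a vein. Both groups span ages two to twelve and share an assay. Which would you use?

Ask which comparison makes you take more on trust. Whenever an inference rests on a preset quantity, a mistake in that quantity reappears in the thing being estimated. Dengue prevalence estimated without confirmed diagnoses can run high for what is probably this reason: the calculation assumes that cases and non-cases each look the same at every hospital, and reads any difference as a change in prevalence.

With syrup, you are trusting the intestinal curve, which governs the loss of about half the absorbed dose. If it understates gut activity, predicted AUC rises, and you may favour an overly active liver to compensate. Intravenous doses bypass that step, so use the smaller group.

There is also a software trap. In v20, Salem carries a maturing intestinal profile and Upreti carries none, so your oral comparison would change two organs together. This can matter considerably for tacrolimus, but results elsewhere are mixed and the effect on midazolam needs checking. Choose the liver profile intravenously and hold it fixed. Then run the syrup data with explicit maturing, flat and Upreti gut curves, export Fg by age, and look for low fold error without an age trend.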